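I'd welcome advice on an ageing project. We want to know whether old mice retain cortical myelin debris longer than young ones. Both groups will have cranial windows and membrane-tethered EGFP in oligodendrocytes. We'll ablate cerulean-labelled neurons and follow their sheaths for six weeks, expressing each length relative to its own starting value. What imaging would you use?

Different starting lengths at the two ages would be the usual objection, but your normalisation handles that.

It can't handle a label that weakens as its target degenerates. Whatever slips below detection is then booked as gone. Haematologists see this when isolation makes neutrophils shed the enzyme their analyser stains for, and the count falls with the cells still in the tube.

In your mice, the elusive material is thin membrane connecting the bright remnants of axonless sheaths. If one age group has more of it, that group could falsely appear to clear myelin faster.

Choose two-photon imaging throughout. It detects connections that confocal can miss, and subtracting confocal's apparent gaps probably inflates myelin loss. Use 950 nm when you want EGFP without exciting cerulean, and take 1.5 µm z-steps. Establish power and threshold on axonless sheaths at both ages, then trace bright remnants and their dim connections as a single length.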